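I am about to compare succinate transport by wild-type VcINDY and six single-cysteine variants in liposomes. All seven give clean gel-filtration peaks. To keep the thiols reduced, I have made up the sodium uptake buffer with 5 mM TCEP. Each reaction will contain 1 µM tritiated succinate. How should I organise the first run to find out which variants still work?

Remake that buffer first, or expect near-background uptake even from wild type. TCEP looks too bulky for a succinate site, but it is a flexible tricarboxylate, and you have 5,000 times more of it than substrate. Use 5 mM β-mercaptoethanol or no more than 0.5 mM TCEP.

Spend the first run on wild type alone. Measure initial rates with 0, 0.1, 0.5 and 5 mM TCEP, alongside 5 mM β-mercaptoethanol and protein-free liposomes. Match sodium, potassium and final pH, because TCEP hydrochloride is acidic. Loss of uptake with TCEP alone argues against reduction as the cause. Give the same test to anything else with several acidic groups, including whatever comes along with the protein stock.

Then compare your variants under a condition that preserves the additive-free rate.

How TCEP binds remains unsettled, so call the effect competitive only if extra succinate relieves it. For future recipes, assume that any millimolar additive sharing your substrate's binding groups inhibits until you have shown otherwise.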